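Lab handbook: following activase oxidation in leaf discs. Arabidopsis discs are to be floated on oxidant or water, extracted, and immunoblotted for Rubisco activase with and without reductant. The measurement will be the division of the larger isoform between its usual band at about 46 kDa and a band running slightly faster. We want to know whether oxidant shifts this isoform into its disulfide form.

The band to distrust on unreduced activase blots is the one near 50 kDa, where omitting reductant strengthens what is probably nonspecific binding to the Rubisco large subunit. This assay measures bands at and just below 46 kDa, which resolve from that position. The faster band is a real disulfide form, so read it in the usual way.

1. Extract the treated and control discs without reductant, so that the disulfide survives.
2. Split each extract, adding 2-mercaptoethanol to 2.1 M in one portion and an equal volume of water to the other. This gives each sample its own reduced reference.
3. Leave empty lanes between reduced and unreduced samples, since reductant can diffuse sideways.
4. Run the gel far enough to separate the two forms from each other and from the 43 kDa isoform, because the shift is small.
5. Confirm that the faster band collapses into the 46 kDa band on reduction, as the disulfide form does.
6. Divide the faster band's signal by the sum of the two forms, and report an increase with oxidant as oxidation of the larger isoform.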